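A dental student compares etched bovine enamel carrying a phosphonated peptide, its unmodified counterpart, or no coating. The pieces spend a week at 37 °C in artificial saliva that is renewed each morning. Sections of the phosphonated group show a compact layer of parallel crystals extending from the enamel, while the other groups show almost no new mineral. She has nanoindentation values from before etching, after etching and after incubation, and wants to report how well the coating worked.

Question 1. The controls stayed almost bare in artificial saliva. Why does that matter?

Answer. It shows that this medium is not depositing mineral indiscriminately. That problem arises in strongly supersaturated buffers, where spontaneous precipitation probably overtakes templated growth and leaves disordered material on every specimen. Such an outcome would call for about six days in a gentler medium before judging the coating. Her conditions already meet that need, so she can analyze the specimens she has.

Question 2. How should she quantify the repair?

Answer. She should apply the standard hardness recovery formula, (treated − etched)/(sound − etched), to each piece, then compare group means and their uncertainty. A value near one means that nearly all the lost hardness has returned. Repeated indents on one piece count as a single replicate.

Question 3. What may she conclude?

Answer. The sections can be read at face value as evidence that the phosphonated coating guided ordered growth. If its recovery also exceeds that of both controls, she can report mechanical repair in vitro. Performance in the mouth remains untested.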